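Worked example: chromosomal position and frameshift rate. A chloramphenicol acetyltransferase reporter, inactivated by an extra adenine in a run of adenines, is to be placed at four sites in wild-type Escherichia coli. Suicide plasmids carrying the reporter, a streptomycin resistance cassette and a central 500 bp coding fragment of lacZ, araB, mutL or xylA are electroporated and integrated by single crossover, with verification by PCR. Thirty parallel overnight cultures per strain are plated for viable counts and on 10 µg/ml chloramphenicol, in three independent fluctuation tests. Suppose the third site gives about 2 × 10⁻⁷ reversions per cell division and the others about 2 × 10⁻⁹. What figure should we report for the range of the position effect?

Dividing the two rates gives us a hundredfold, but that measures position only if the four strains are otherwise equivalent. They share a parent, a reporter and a resistance cassette, so we might assume that the background error rate cancels. Let's draw the integration and see whether it does.

A single crossover through an internal coding fragment leaves two incomplete copies of the gene on either side of the plasmid, one missing its end and the other missing its beginning. We have therefore knocked out each target. Losing lacZ, araB or xylA costs the cells the use of one sugar, which should not matter for replication fidelity in ordinary medium. The third target, however, is mutL, and losing it disables mismatch repair.

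Now look at our reporter. It reverts when the polymerase slips in the adenine run and drops one base. The resulting one-base loop is exactly what MutS and MutL normally correct very efficiently. Without them, we would expect frameshifts in such runs to rise by roughly a hundredfold to a thousandfold or more, depending on run length. That is enough to explain the entire difference, and it would happen wherever the reporter sat. PCR verification and repeated fluctuation tests would simply confirm a correctly built mutator.

So we should not report a hundredfold position effect. The three comparable sites all give about 2 × 10⁻⁹ per division, a range of about onefold, meaning no detectable position effect within the assay's precision. The 2 × 10⁻⁷ figure should be reported separately as the rate in a mismatch repair deficient strain. To measure that location, we would put the reporter in a nearby intergenic site that leaves the mutL operon intact, or supply mutL in trans. Rifampicin resistance offers a quick confirmation, since it should also be greatly elevated in the third strain alone.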